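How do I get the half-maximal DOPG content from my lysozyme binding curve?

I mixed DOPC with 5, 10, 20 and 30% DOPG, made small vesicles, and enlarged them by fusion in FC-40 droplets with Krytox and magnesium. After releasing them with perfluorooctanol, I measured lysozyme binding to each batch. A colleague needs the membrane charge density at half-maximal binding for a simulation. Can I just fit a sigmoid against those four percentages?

Best answer: Fix your horizontal axis first. Droplet processing keeps DOPC roughly a third as well as DOPG, so your 10% batch could contain 25%, and you would understate the charge required.

Run each product and its starting mix through LC-MS with internal standards. Calculate each lipid's final/initial standardized signal, normalized to DOPG, as rᵢ. Convert starting fractions xᵢ to xᵢrᵢ/Σ(xⱼrⱼ), and fit against those.

To fill gaps, mix lipids in proportion to target/rᵢ and remeasure the products. Don't simply apply one third throughout, since that figure rests on one formulation.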